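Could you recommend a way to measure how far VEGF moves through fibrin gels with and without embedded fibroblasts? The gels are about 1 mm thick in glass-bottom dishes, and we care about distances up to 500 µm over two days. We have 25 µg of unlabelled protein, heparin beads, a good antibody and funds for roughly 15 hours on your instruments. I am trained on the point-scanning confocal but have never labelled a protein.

I would leave the VEGF unlabelled, release it from heparin beads and immunostain gels fixed at 6, 24 and 48 hours. A first labelling attempt could consume much of your protein and weaken its heparin binding.

Soak beads in 10 µl of 100 µg/ml VEGF for an hour, rinse, and embed them at least 1.5 mm apart, near the glass. Make three gels per condition and time, plus BSA bead controls, since fibroblasts make VEGF. Include aprotinin throughout to limit fibrin digestion.

Fix in 4% paraformaldehyde for an hour, then give each antibody overnight at 4°C, with long washes. Take short 10× stacks at identical settings, and plot background-subtracted intensity against distance from the bead edge in Fiji. Compare the distances at which signal halves. Budget two hours for a pilot and ten for the experiment, leaving three spare.

Fibroblasts might also change how fast the beads empty, so measure a thin band just inside each bead's edge, using one lower gain for all gels if it saturates. If bead signals differ between conditions, report that and compare gradients at an earlier time when they still match.

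Staining mainly shows bound VEGF, so check your isoform, as VEGF165 should be retained better than VEGF121. If the pilot is faint, try tyramide amplification. If you need the mobile fraction too, label 10 µg of carrier-free protein with a microscale Alexa Fluor 647 kit, remove free dye thoroughly and image live.

Photograph the beads at the start and before fixation, because fibroblasts can contract the gel and shorten the apparent range.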